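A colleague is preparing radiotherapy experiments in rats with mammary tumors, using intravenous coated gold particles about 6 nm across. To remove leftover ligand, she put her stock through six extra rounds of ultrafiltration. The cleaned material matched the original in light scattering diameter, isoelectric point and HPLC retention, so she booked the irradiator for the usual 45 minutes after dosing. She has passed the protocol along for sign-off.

The booking needs evidence from the cleaned stock. Ultrafiltration may remove the smallest particles, and near 6–8 nm a slight upward shift can greatly slow kidney filtration. All three checks can miss 1–2 nm, so she could irradiate healthy tissue while its blood is still full of gold.

She should size both stocks together by Taylor dispersion with ICP-MS detection, fitting Gaussians to separate particles from fragments. Capillary radius r, mean elution time t and temporal variance σ² give D = r²t/(24σ²). Diameter is kT/(3πηD), where kT is thermal energy and η is viscosity.

Whatever the sizes, she needs a time course for both stocks at treatment dose. Using at least three rats each at 45 minutes, 1, 4 and 24 hours and 7 days, she should measure gold in blood, tumor, kidney, liver, spleen and tissues in the beam. Irradiation belongs where blood and neighboring tissue have fallen while tumor stays high. Increased liver uptake calls for enzymes and histology. The concern rests on limited mouse evidence, so her rats must decide.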